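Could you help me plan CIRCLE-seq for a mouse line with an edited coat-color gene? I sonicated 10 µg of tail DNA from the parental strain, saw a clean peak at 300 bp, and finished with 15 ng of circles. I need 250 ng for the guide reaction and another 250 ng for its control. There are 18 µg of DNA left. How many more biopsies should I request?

The natural move is to scale up, which at your 0.15% recovery means about 330 µg of DNA. But recovery can depend heavily on fragmentation, so try enzymes in place of sonication before requesting tissue. Sonication may leave ends that ligate poorly, which your clean peak would not reveal.

1. Transfer the DNA into EDTA-free buffer, since EDTA inhibits the enzymes.
2. Use small aliquots to find the KAPA HyperPlus digestion time that gives 300 bp, then digest 4 µg.
3. End-repair, A-tail, ligate the stem-loop adapter, and treat with lambda exonuclease and exonuclease I.
4. Apply USER and polynucleotide kinase, circularize at 5 ng/µL, and finish with Plasmid-Safe DNase.
5. Divide circle mass by input mass. Your total requirement is 500 ng divided by that fraction.

Recovery of several percent is possible, and at 5% you would need only 10 µg. The evidence for this gain is limited, so let your pilot decide. Request biopsies only if the recalculated requirement exceeds your stock.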